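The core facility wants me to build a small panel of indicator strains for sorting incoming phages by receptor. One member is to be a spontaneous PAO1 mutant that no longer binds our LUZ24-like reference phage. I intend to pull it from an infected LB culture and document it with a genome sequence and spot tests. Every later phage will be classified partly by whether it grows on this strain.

I should select this mutant in acetate minimal medium if our phage turns out to kill poorly in LB. Some LUZ24-like phages amplify in LB without exerting enough pressure to bring up resistant PAO1, whereas in acetate they clear it and yield mutants with no Psl, their receptor. Why the medium matters remains open.

Other labs' results are mixed, so I want my own curves. That means LB and MOPS with 20 mM acetate, calcium chloride and ferrous chloride, each at 10⁵ CFU/mL, with and without equal numbers of phage. I'll read triplicates hourly for 24 hours at 37°C, looking for clearing while uninfected wells grow.

Then I'll shake about 10⁵ cells with 10⁸ PFU in sealed 200 µL wells for 36–48 hours, streak three times, retest and sequence against the parent.

Borrowing a *wzy* host is tempting because it gives clear plaques in LB, but selection there can return only mutants with intact Psl genes. A wrong indicator would mislabel later phages. I'll use whichever medium clears PAO1, LB first if both do, and deposit only a clone verified by adsorption and complementation.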